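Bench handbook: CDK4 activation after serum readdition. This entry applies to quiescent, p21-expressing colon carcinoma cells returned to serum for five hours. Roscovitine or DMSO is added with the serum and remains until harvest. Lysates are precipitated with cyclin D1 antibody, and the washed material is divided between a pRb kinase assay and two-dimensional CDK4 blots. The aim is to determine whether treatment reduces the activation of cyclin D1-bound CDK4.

Cyclin pull-downs can mislead after palbociclib, which apparently leaves active CDK4 p21-free. Phosphorylation and activity then persist in washed cyclin D1 precipitates while falling in p21 precipitates. Here the compound is roscovitine, present throughout stimulation. Sustained CDK2 inhibition lowers T172 phosphorylation in the cyclin-bound pool of p21-expressing cells, so the ordinary cyclin D1 assay answers the question.

1. Precipitate from equal amounts of protein and include a control antibody, so that input and background are accounted for.
2. Blot for recovered cyclin D1 and CDK4, because a smaller yield could mimic weaker activation.
3. Divide the most acidic CDK4 spot, the T172-phosphorylated form, by the sum of all CDK4 spots. Washing away the inhibitor does not replace a missing phosphate, so this fraction reflects the state at harvest.
4. Divide background-subtracted kinase signal by recovered CDK4, and compare with DMSO across independent cultures to establish reproducibility.
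5. Report a fall in both measures as reduced activation of cyclin D1-bound CDK4. No additional p21 pull-down is needed for that conclusion.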